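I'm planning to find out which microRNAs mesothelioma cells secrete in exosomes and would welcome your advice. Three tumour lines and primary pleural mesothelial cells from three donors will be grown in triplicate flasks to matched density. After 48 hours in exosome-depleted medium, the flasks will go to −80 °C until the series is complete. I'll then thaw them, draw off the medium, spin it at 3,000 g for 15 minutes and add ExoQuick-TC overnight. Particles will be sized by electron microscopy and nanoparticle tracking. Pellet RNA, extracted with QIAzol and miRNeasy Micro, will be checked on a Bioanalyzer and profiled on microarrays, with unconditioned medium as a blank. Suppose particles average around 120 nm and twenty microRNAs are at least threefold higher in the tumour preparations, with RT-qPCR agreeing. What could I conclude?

The step that matters most is freezing the flasks with the medium still on the cells. Freezing and thawing without cryoprotectant will rupture much of the monolayer, releasing Argonaute-bound microRNAs, ribosomes and fragments of endoplasmic reticulum and other membranes, which reseal into small vesicles. A 3,000 g spin removes nuclei and large debris but leaves most of this material, and ExoQuick precipitates much of it alongside exosomes.

To distort the profile, this contamination would only need to rival the secreted RNA. Cells hold far more microRNA than their exosomes accumulate in 48 hours, so lysis of even a few percent could matter. Here, intracellular RNA will probably dominate.

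The checks would not rescue the interpretation. Resealed fragments can measure 120 nm and resemble exosomes by electron microscopy, the blank contains no cells, and RT-qPCR confirms abundance without establishing origin. Prominent 18S and 28S peaks on the Bioanalyzer would point to lysis, although degradation could erase them.

The result would therefore show that twenty microRNAs are more abundant in precipitates from freeze-thawed tumour cultures, most likely reflecting differences in cellular expression. It would not establish exosomal secretion. Instead, collect medium from living cells, record viability, spin at about 300 g and 2,000 g, then at 10,000 g, and freeze only the cell-free supernatant. Size-exclusion purification, blots showing CD63 or CD81 with little calnexin, and RNase treatment with and without detergent would then test whether the candidates are enclosed in secreted vesicles. Any flasks already frozen need replacing.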